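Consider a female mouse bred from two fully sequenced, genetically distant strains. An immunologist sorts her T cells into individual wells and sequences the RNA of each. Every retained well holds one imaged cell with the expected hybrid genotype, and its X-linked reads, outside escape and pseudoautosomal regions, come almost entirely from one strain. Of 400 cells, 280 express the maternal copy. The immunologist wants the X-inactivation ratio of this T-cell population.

The ratio is obtained by counting. Divide the cells expressing the maternal X by all the cells scored, giving p = 280/400 = 0.70. The binomial standard error is √[p(1 − p)/n], or about 0.023, so an approximate 95% interval runs from 0.655 to 0.745.

More caution is needed when a cell fraction is inferred from bulk reads that also supply the variant calls. Some such libraries have unequal allele shares on autosomes as well as the X, possibly because they contain material from several individuals. Their X ratio can be precise and still misrepresent the cells. A bulk sample of that kind is accepted only if two autosomes of comparable size, analyzed in the same way, both yield folded estimates under 0.60.

In the present experiment, each cell was genotyped and assigned its active X separately. No pooled read fraction stands in for a cell count, so the autosomal screen has nothing to correct. The immunologist should report a maternal-to-paternal ratio of about 70:30 for these T cells. Other tissues may differ.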